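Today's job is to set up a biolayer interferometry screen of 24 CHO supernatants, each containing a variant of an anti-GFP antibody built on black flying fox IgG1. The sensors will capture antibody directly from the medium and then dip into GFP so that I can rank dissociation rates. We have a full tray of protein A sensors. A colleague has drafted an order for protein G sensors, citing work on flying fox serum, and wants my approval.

I will try our own sensors before approving this. Capture depends on the construct's Fc, and results from polyclonal serum need not hold for one subclass. Recombinant black flying fox IgG1 binds protein A as well as protein G, so the serum preference does not exclude our tray. That evidence comes from resins, however, and does not guarantee stable sensor loading. I will load one supernatant beside human IgG1 and blank medium, then watch the baseline in buffer. If loading is adequate and holds steady, I will screen on protein A.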